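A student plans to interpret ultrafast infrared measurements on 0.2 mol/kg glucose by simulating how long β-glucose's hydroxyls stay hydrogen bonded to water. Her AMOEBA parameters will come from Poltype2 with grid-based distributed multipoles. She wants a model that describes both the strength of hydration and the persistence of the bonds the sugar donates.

**Why should she question the default parameters?**

They scale hydroxyl oxygen quadrupoles by 0.7, weakening interactions with water. Hydration comes out around 4–5 kcal/mol less negative than the conventional, if unsettled, −25.5 kcal/mol.

**What does removing the scaling change?**

Hydration approaches that value, and donated hydrogen bonds last longer, matching an ab initio estimate for β-glucose. Diffusion deteriorates in concentrated solutions, so it needs experimental checking beyond 0.5 mol/kg.

**Which model should she run?**

Her solution is dilute, so she should restore those quadrupoles to 100% of their gas-phase values.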